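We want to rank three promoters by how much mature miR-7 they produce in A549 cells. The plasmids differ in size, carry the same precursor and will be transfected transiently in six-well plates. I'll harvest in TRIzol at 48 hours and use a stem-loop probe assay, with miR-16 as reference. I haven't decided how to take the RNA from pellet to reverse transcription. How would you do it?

Start from the fact that each culture holds many copies of a blueprint bearing the same sequence as your analyte. When purification lets the blueprint through, the readout may reflect how much went in as well as how much was made. Dropping one reaction step won't reveal this if both readings rely on it.

Your plasmids can accompany RNA through TRIzol, and may enter cells in different amounts. A weak promoter on a well-delivered plasmid could therefore come out on top.

Stem-loop assays can count precursor-encoding DNA despite the probe. That signal largely requires reverse transcription, probably because the enzyme works on DNA too, so a no-RT well can stay clean throughout.

Digest every sample. Combine 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor and water to 20 µL. After an hour at 37°C, add EDTA to 5 mM, heat at 75°C for 10 minutes and chill. Remeasure, dilute to 2 ng/µL and use 5 µL per 15 µL reverse transcription. Include a mock-treated aliquot for each construct to see how much DNA adds, and rank the promoters on the treated samples after correcting for each plasmid's measured delivery, since a better-delivered plasmid also makes more real miRNA.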